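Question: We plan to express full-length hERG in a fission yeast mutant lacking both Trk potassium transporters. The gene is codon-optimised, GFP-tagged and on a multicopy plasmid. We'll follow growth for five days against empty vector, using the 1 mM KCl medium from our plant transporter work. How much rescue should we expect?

Best answer: Your one test concentration was chosen for a different protein. Systems differ in how much input they need, and a working one can give no signal until its own requirement is met. In sparse neuron labelling, a dose of activating vector that suits the hippocampus can leave infected cerebellar cells dark, probably because they switch on less readily.

Potassium is your input, so I suspect you'll see no rescue, and might discard a working construct.

In trk1Δ trk2Δ budding yeast, hERG can rescue at about 5–10 mM KCl while failing at 1 mM, probably because the very negative membrane potential keeps it mostly shut. Labs' results are mixed even there, and your species needs its own check. Pregrow at 100 mM, wash thoroughly, and compare hERG with empty vector from 0 to 100 mM, including 2, 5, 7.5, 10, 15 and 20. Work just below the concentration at which empty vector starts growing, provided that hERG shows a reproducible advantage there.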